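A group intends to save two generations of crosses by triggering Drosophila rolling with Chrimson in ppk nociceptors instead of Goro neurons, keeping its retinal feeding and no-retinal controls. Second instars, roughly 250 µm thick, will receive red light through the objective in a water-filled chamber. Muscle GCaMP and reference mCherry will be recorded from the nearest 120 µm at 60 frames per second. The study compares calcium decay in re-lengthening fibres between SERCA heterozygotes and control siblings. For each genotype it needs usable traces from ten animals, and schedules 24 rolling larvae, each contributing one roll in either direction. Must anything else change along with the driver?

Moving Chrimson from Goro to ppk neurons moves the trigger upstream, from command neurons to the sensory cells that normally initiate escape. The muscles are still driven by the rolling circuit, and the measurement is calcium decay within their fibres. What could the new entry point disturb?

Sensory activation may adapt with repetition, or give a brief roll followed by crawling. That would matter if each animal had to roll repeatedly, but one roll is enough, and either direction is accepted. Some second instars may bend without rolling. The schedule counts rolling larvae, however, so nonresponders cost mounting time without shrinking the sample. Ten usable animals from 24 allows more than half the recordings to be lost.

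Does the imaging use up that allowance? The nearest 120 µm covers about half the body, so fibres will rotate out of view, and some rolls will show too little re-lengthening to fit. Could the driver change how many? Fibres shorten as they enter the inside of the bend and lengthen as they leave it, on opposite faces of the animal, so each roll shows mainly one phase. An even split would give only twelve suitable recordings. Nociceptors, moreover, report where a stimulus falls, and this light comes from the side being imaged. That might steer the roll, although argument cannot say which way or how strongly.

The rest is empirical. Larvae can roll towards the stimulated side, and activating nociceptors through the objective can leave only about one roll in six showing relaxation, possibly because the nearer neurons are driven harder. That figure rests on thin evidence, but it would mean about four traces from 24. Goro activation can give both views.

The recording schedule must therefore be open to change along with the driver. Before committing to ppk, the group should score the visible phase in about twenty rolls in its own chamber. It should provisionally book at least 60 rolling larvae per genotype, adjust that to the measured yield, and record until each has ten usable re-lengthening traces.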